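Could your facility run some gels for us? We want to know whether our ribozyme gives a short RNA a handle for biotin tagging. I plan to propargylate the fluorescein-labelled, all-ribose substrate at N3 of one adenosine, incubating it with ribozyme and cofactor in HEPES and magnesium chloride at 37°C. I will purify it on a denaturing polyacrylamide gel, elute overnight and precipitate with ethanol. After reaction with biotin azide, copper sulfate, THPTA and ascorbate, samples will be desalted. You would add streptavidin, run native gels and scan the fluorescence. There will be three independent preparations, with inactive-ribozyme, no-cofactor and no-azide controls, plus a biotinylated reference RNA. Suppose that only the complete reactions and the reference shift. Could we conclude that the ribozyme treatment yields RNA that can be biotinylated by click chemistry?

The chemical question is whether the handle survives long enough to be detected. Alkylation at N3 weakens the glycosidic bond of adenosine, so the modified base could be lost during denaturing electrophoresis and overnight elution. That would be a serious concern at a deoxyribose site, but this substrate is all ribose, and the 2′ hydroxyl considerably slows depurination. Any loss would also reduce the shifted fraction, so it could not explain a positive result. The same applies to damage from copper and ascorbate, which THPTA helps to limit.

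A false positive would require something other than attached biotin to retard only the complete reactions. Ribozyme remaining annealed to the substrate could slow it on a native gel, but denaturing purification should separate the two, and any carryover would also appear in the no-azide control. That control likewise covers mobility changes caused by propargylation itself. Nonspecific association with biotin azide or streptavidin should show up in the inactive-ribozyme and no-cofactor samples, while uncatalysed alkylation by the cofactor would appear with the inactive ribozyme.

The reference RNA has a different history from the samples, since it need not have encountered free biotin azide. Residual azide could therefore occupy streptavidin in the sample lanes while the reference shifts normally. Desalting reduces this risk, and a shift in the complete reactions would show that binding capacity remained after the same cleanup that the controls received. Unequal losses and incomplete click conversion would matter if band intensities were read as propargylation yields, but the proposed claim is qualitative. It also does not depend on proving the position of attachment, which these gels cannot reveal.

The gels should go ahead as planned. If only the complete reactions and the reference shift, the risk of a misleading result is low, and it can be concluded with high confidence that ribozyme treatment yields RNA that can be biotinylated by click chemistry.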